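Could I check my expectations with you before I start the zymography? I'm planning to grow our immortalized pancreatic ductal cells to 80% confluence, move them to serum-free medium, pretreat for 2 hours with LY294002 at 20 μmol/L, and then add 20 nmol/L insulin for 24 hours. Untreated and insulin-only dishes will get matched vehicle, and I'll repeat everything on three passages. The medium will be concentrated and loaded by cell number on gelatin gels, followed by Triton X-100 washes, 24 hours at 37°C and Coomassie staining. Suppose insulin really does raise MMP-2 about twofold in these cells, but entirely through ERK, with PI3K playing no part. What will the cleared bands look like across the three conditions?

If the signal runs entirely through ERK, blocking PI3K should leave it intact, so I'd expect insulin to give the same increase with or without LY294002.

What gives me a moment's pause is that LY294002 isn't perfectly selective at 20 μmol/L. It also hits targets such as mTOR and CK2, so could it dim the band anyway? It would have to interfere with the ERK response, cut MMP-2 output or inhibit the enzyme itself. It doesn't appreciably inhibit MEK or ERK at that dose, and nothing here suggests that MMP-2 output depends on its other targets. Any drug carried over in the medium separates from the enzyme during electrophoresis and washing, and loading by cell number corrects for slower growth. I see no good reason to predict a drop.

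So your expectation holds. You should see a baseline cleared band in the untreated lane, mainly pro-MMP-2 near 72 kDa, roughly twice the clearing with insulin within the gel's linear range, and **about the same doubled band with insulin plus LY294002**.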